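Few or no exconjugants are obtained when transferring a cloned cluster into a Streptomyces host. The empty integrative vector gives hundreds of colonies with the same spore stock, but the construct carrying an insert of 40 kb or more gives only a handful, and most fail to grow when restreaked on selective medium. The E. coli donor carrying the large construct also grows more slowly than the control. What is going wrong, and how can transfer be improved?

Most likely, the large construct burdens the donor and rearranges or transfers poorly. Colonies that fail on restreaking are probably background.

1. Check donor plasmid by restriction digest. Grow fresh, intact transformants at 30°C with full selection to OD600 0.4 to 0.6, then wash twice.
2. If ET12567/pUZ8002 remains unstable, mate triparentally from DH10B with a helper such as pUB307, provided the host accepts methylated DNA, as S. lividans does.
3. Use about 10⁸ spores, heat shocked at 50°C for 10 minutes, on several MS plates with 10 to 20 mM MgCl₂. Overlay after 16 to 20 hours.

If intact DNA still fails, suspect product toxicity and try another host or supply the cluster's resistance gene. Check survivors by PCR at both ends and the middle of the insert.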